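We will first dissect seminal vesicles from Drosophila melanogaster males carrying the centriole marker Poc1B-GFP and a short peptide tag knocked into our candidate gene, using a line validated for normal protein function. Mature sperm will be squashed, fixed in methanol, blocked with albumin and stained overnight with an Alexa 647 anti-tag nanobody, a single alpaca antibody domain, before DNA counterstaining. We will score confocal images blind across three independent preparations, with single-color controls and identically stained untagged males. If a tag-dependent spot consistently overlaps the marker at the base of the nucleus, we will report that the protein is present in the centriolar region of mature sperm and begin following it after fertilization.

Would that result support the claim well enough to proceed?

The base of the sperm nucleus is a compact, protein-rich structure that could retain a probe nonspecifically, and Alexa 647 is a charged dye that can contribute to such sticking. Sperm from untagged males have the same structure and receive the same fixation, block and overnight incubation. Any attraction of the dye or nanobody to native material would therefore produce a spot in those samples too. A signal that requires the tag cannot readily be explained that way.

A concentrated GFP marker at exactly the expected position could also create apparent overlap by leaking into the second channel. However, GFP emits mainly near 510 nm and is essentially unexcited by the red laser used for Alexa 647, whose emission is collected near 670 nm. The single-color controls test the remaining leakage directly, even if the untagged males lack the marker.

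The tag itself might alter where the protein goes, or squashing and methanol might displace it. A knock-in keeps expression under native control, and the line has normal protein function, making mislocalization unlikely. Methanol precipitates proteins quickly, and its usual failing is loss of soluble material or of a recognizable epitope. Those effects, like poor access to a dense structure, would tend to erase a real signal. They are unlikely to build a discrete spot at the same site in three independent preparations scored blind.

Confocal resolution is roughly 250 nm laterally and poorer in depth, so overlap cannot distinguish the centriole proper from material immediately around it. That would matter for a claim about the centriole wall or lumen, but the proposed wording refers only to the centriolar region. It also makes no assumption that the protein persists in the egg, which is what the next experiment will examine.

Yes, a consistent, tag-dependent spot overlapping Poc1B-GFP would support the stated claim with good confidence. It would justify reporting the localization as worded and going on to follow the protein after fertilization.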